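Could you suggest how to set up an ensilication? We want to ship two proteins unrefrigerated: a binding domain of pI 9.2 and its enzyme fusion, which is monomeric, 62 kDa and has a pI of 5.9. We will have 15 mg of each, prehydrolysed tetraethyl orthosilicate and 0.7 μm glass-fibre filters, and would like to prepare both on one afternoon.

Your proteins differ enough that a single recipe could serve one and fail the other. Membrane researchers meet this when an oil pretreatment that seals pure lipid leaves a lipid-polymer blend leaking, so that the polymer gets blamed.

Your equivalent is the standard Tris at pH 7. It should suit the domain, but could make the fusion seem impossible to coat, probably because acidic proteins attract silica poorly.

Such fusions can give essentially no powder, and magnesium may only add protein-poor precipitate. Start yours in 50 mM glycine at pH 7.4, monitoring the pH. Capture can be nearly complete, though few proteins have been tried. Add your silica precursor at 1:50 to 1 mL of protein at 1 mg/mL, with Tris alongside. After an hour, spin, wash, and scale up whichever leaves least protein in the liquids.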